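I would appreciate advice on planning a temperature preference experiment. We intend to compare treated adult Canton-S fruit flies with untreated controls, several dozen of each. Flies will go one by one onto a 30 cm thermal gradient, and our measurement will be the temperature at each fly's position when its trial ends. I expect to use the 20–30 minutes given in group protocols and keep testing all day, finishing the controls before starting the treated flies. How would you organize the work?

An untreated adult Canton-S fly, tested alone on a 30 cm gradient, gives much the same reading on average after three minutes as after 10–20. These flies also shift toward warmer temperatures through the day. Long trials therefore cost you time and spread your measurements over hours in which preference is changing, and running the groups in blocks can turn that change into an apparent treatment effect.

Whether your treated flies can be read equally early needs checking, since a treatment that slowed them could make an early reading reflect walking speed. I would organize the work like this.

1. Set up 18–30°C along a 30 by 2.5 cm aluminum runway whose walls and ceiling are coated with Fluon. Maintain even lighting, about 25°C in the room and 50–65% humidity.
2. Wait 10 minutes for equilibration, confirm your infrared thermometer with a contact probe, and measure the gradient again between flies.
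3. Reserve the same two hours daily, for example 2:30–4:30 pm. Interleave the groups, and stagger treatments so that every treated fly has had the same recovery time when tested.
4. Start with about 12 controls and 12 treated flies, released at varied points. Read each at 3, 10 and 20 minutes in a single trial, using extra days or runways to stay within the reserved hours.
5. Weigh any change over those readings against the effect you expect. If values are still drifting, use the time at which they level off, extending trials as needed. If the flies wander continually, track them or average several readings.

If each fly's values and the difference between groups stay steady, run the main experiment by introducing a fly, recording its temperature at three minutes and retrieving it. Allow one to two minutes for handling, and schedule 24–30 flies per runway per day.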